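Things can be scarce because they disappear quickly. Cells both make and consume the protein LC3 while recycling their contents. Where recycling is already brisk, a drug that stimulates it can lower LC3, making a good batch look useless until degradation is blocked.

Similarly, a tagged protein can ferry RNA into plant organelles called peroxisomes yet hardly show up there, possibly because it is destroyed or ejected afterward. In neither case does abundance reveal throughput.

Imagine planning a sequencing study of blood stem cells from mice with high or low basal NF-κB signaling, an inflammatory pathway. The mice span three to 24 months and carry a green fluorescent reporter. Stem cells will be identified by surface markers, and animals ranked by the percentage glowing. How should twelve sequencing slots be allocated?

The allocation rests on a head count in a compartment with a way out, where faster departure masquerades as lower activity. Glowing stem cells, like LC3 or the carrier, may vanish soon after appearing, here by maturing. Highly active old animals could land in the low group.

The glowing percentage can indeed fall with age as signaling rises, possibly through that exit and undetected weak activity. Rank animals instead by the cells' own indicators, including Il6 RNA and the receptors IL-6R and TLR4. Interpret fluorescence only after testing its response to stimulation and the ability of glowing cells to keep forming colonies. Then assign six slots to each endogenously defined group, matching ages between them.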